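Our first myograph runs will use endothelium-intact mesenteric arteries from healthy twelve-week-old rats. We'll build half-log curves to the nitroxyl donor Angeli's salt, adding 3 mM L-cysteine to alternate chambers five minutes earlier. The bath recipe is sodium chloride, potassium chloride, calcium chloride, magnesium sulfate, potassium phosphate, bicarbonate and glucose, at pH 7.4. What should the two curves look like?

They will show how a scavenger competes for an unstable molecule, and that depends on what else in the solution can react with it. Contaminants that appear in no recipe may get there first, and if their product is also active, scavenging seems to do nothing.

Your recipe leaves any trace copper free, and copper probably converts nitroxyl to nitric oxide, a dilator that cysteine doesn't block. The mechanism is unconfirmed, but your curves may well overlap within noise, leading you to blame a perfectly good donor.

Without a chelator, neither millimolar cysteine nor a brief incubation ensures inhibition in these arteries. Adding EDTA restores it, so make all your Krebs with about 26 µM. Then look for a curve displaced to the right, possibly still reaching over 90% relaxation, although a depressed maximum counts too. Don't use cysteine to test unknown compounds until you see one or the other.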